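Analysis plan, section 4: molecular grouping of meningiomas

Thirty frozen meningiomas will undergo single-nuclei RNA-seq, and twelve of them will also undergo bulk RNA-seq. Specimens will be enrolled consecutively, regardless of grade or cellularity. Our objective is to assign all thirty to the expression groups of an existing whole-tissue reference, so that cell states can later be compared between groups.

Rationale. We will not assume that summing all nuclei best reproduces bulk tissue. In certain other tumors, counts from normal nuclei sometimes displace the summed profile, and omitting them recovers agreement with bulk. Reports vary by lab and do not establish a benefit in meningioma, so the twelve paired specimens will determine our input.

Profiles. Neoplastic nuclei will be annotated by markers, with confirmation from inferred copy number. Each specimen will yield a complete sum and a neoplastic-only sum. The two sets will be quantile-normalized to the reference, separately corrected for platform, mean-centered and projected into the unchanged reference embedding. Neighboring bulk samples will supply provisional groups.

Comparison. For each paired specimen, we will tabulate both profiles' agreement with the bulk call and their correlation with bulk expression. Groups characterized mainly by immune or stromal expression will also be tabulated separately, as neoplastic-only sums remove that signal.

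Decision. The profile type that matches better across the pairs will be applied to all thirty specimens. In a tie, we will use the complete sum.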